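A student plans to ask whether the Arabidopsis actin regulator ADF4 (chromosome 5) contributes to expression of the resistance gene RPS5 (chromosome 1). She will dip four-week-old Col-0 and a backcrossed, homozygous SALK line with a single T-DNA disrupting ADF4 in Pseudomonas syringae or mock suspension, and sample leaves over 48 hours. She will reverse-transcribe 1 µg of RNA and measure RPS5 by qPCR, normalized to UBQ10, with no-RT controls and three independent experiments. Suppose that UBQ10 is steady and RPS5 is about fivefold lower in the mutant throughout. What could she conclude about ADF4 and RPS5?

She could conclude that ADF4 is very likely needed for normal RPS5 transcript levels. The fivefold reduction is reproducible against a steady reference, and its presence throughout, including mock samples, points to an effect on basal expression.

A T-DNA can disturb neighbouring genes, but this one is on chromosome 5 and RPS5 is on chromosome 1. A positional explanation would need a second insertion or a rearrangement that happened to affect RPS5, which is unlikely in a backcrossed, single-insertion line. Loss of ADF4 is therefore the reasonable explanation, and complementation would be the usual formal confirmation. The data do not show whether ADF4 acts directly, or through transcription or RNA stability.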